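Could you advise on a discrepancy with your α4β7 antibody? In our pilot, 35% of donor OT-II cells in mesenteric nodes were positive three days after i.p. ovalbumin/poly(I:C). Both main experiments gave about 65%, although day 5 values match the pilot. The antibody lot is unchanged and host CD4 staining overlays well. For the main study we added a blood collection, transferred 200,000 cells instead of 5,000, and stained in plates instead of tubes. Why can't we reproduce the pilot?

The likeliest cause is the increase from 5,000 to 200,000 donor cells. With this immunization, large OT-II transfers raise the α4β7+ fraction in mesenteric nodes on day 3, and the difference fades by day 5. Competition for priming would suggest the opposite, and the mechanism is unclear. The unchanged lot and matching host staining argue against an antibody problem.

I would check these in order:

- To test cell dose, transfer 5,000 and 200,000 cells from one dye-labeled preparation into three or four mice each. Compare day 3 counts and α4β7 by division in the nodes, since 5,000 cells leave too few donors in blood to phenotype that early. Recovering both values would identify the responsible change.
- The pilot's donor gate may have included host events. With so few donors on day 3, a little background lowers the percentage, while later expansion hides it. Recheck your files for event counts and uniform Vα2 and CD44 staining, if included. Both congenic markers and a dump channel will help next time.
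- Plate staining is less likely, given the day 5 agreement. Split one sample between plate and tube at equal cell and antibody concentrations to exclude it.

Blood collection is an unlikely explanation, particularly if terminal.

Use one transfer dose for all comparisons, and avoid pooling the pilot with the main study. Your two main experiments agree, so 200,000 is workable, but keep a 5,000-cell node control and report the day 3 value as dose-dependent. If you need a more physiological response, use 5,000 and magnetically enrich donors from nodes at early time points.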